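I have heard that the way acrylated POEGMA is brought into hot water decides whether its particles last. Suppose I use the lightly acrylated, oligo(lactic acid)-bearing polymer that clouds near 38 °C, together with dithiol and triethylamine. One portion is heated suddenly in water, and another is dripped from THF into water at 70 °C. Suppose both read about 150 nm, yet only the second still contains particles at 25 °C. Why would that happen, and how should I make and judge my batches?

That is how this system behaves: the all-water particles come apart on cooling, while those delivered from THF remain and swell. The matching hot sizes can be explained, but the cause of the different fates is still open.

Start with the measurement. Light scattering gives a diffusion coefficient D, which is converted to diameter by d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Nothing in that relation reports bonds between chains.

Above the cloud point, chains collapse and gather whether or not they are linked. A 150 nm reading at 70 °C therefore shows only that they have gathered.

Below the cloud point, water dissolves the polymer again. Unlinked chains separate, and scattering intensity plunges. A network takes up water but stays together, so it grows and can collapse again. The THF particles reach nearly three times their hot diameter. It follows that a useful test must include cooling and reheating.

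That test also needs pure water, since even uncrosslinked polymer leaves lasting precipitate after heating in salt. A dithiol-free control then shows whether survival depends on the crosslinker.

The links are likely thiol-acrylate bonds. Precipitating together might trap the reagents next to the acrylates, or THF might assist the reaction, but neither explanation is proven, and these readings cannot separate them.

You should therefore reproduce the successful route in full. Dissolve 0.5 mg of polymer with 97 µL of 0.97 g/L 2,2′-(ethylenedioxy)diethanethiol in THF and catalytic triethylamine in 1 mL of THF. Working in a hood with a vented vessel, drip this into 3 mL of rapidly stirred pure water at 70 °C. Hold it there for two hours, evaporating the THF during the first. Measure size and intensity hot, at 25 °C and hot once more, and keep batches that expand and recontract while the control dissolves.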